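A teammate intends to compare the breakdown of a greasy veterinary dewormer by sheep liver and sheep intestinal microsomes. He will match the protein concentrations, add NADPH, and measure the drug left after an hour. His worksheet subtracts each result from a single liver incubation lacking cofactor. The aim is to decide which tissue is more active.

The intestine needs its own no-NADPH tubes. Tamoxifen's non-metabolic loss differs by tens of percentage points between human liver and hamster cell microsomes despite matched protein. Whether this dewormer behaves likewise is unknown, but such a gap could invent or erase intestinal activity.

For each tissue, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / parent added. This design is used routinely, though never benchmarked against sharing. Unless recovery is shown to match, he should run both controls and make no intestinal estimate from the liver baseline.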